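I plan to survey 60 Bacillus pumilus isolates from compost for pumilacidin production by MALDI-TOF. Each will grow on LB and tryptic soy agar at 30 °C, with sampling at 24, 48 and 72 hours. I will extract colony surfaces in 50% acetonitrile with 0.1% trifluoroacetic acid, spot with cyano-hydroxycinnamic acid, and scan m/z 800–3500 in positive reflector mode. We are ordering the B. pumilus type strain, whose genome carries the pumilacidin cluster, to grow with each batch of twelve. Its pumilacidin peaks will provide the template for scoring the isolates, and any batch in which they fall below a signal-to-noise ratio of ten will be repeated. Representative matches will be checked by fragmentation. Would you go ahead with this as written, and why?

Your scoring template and batch acceptance rule both depend on the type strain giving pumilacidin peaks, yet what you know is that it carries the genes. To yield a peak, the cluster must be intact and transcribed, its synthetases must be activated by a phosphopantetheinyl transferase, and the product must accumulate on your media. Any of these can fail in a collection strain. B. subtilis 168, for example, carries the related surfactin operon but makes no surfactin because its sfp gene is defective.

I don't know that your strain is a nonproducer, but nothing you describe excludes it. If it is, you would have no template, and every batch would fail and be repeated even when it contained good producers. Two media and three time points guard against poor timing or conditions, but cannot rescue a genetic defect.

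The later steps look sound. Lipopeptides of this family are accessible at colony surfaces, dissolve adequately in acidified aqueous acetonitrile and ionize well with your matrix. Their ions, at roughly m/z 1030–1130, fall within your scan. Sodium and potassium adducts will accompany the protonated forms, but produce recognizable homolog series.

Could surfactins be mistaken for pumilacidins? Their masses overlap, so a match alone is provisional, but your planned fragmentation addresses that. It cannot, however, supply a missing positive control.

I would therefore go ahead only after one small pilot. When the type strain arrives, grow it on both media, sample at your three times, and confirm by fragmentation that it gives pumilacidin peaks above your signal-to-noise threshold. If it does, run the survey as written, applying the threshold at the media and times that worked. If it does not, replace it with a verified producer, which could be one of your own isolates once confirmed by fragmentation.

I am fairly confident that the method will find producers among your 60 isolates. Whether the type strain will be one of them is an open question that about a week's work should settle.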